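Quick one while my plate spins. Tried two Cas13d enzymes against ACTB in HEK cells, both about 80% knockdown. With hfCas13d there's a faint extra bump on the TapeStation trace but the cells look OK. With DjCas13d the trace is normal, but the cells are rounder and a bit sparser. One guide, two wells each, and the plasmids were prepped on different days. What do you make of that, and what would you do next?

I wouldn't rank them yet, least of all by the traces. With an abundant target like ACTB, DjCas13d can disrupt many mRNAs while sparing rRNA, so I'd suspect collateral cleavage, although the plasmid prep or actin loss could also round cells. The hfCas13d bump could be mild rRNA cleavage or just handling, and it may well still be the cleaner enzyme.

Rerun the odd RNA today. Then prep both plasmids together, endotoxin-free, and repeat on three days, giving each enzyme a non-targeting guide, two ACTB guides and a cotransfected fluorescent reporter. Check cell counts, fluorescence and knockdown at 48 hours.

Rounding that disappears suggests the prep, while rounding with the non-targeting guide suggests enzyme or transfection toxicity, so lower the dose. Reporter loss only with targeting points to collateral activity, so pick the enzyme that loses least at similar knockdown, even with a bump. If they tie, use RNA-seq. If only targeted cells round up, see whether ACTB siRNA does the same.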